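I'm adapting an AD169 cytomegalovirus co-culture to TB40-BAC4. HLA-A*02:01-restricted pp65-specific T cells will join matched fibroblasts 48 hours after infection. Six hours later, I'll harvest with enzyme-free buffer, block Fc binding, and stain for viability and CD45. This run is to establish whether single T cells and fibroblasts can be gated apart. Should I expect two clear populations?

**Best answer:** People often worry about trypsin stripping surface markers, but your harvest uses no enzyme.

Moving a protocol away from a laboratory strain does give me pause, because its success may rely on something peculiar to that strain. AD169's heavy pp65 load probably lets presentation escape the viral inhibitor US11. With TB40-BAC4 on your schedule, recognition can disappear, even with IFN-γ pretreatment and no US2, US3 or US6. Experience varies between labs, so people measuring recognition should check their own timing, dose and effectors.

For that to mislead you, though, your answer would have to depend on activation. T cells carry abundant CD45 whether or not they see antigen, and fibroblasts don't express it. Expect two populations, and go ahead with the ordinary gates: live cells, singlets, then CD45.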